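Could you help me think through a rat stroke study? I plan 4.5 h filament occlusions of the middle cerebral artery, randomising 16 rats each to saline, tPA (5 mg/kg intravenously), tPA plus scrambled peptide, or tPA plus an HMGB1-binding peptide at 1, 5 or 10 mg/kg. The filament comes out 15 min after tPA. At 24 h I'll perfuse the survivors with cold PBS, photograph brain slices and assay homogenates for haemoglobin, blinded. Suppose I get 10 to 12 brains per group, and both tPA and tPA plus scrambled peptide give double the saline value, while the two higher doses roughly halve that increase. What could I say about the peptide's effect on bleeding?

Let's follow what touches the blood. Cold PBS clears vessels while leaving extravasated blood largely in place, and slicing and photography cost little haemoglobin if we keep the slices unstained and unsoaked. The filament injures vessels, but does so in every group. Handling is therefore unlikely to produce this pattern.

Next, tPA can cause fatal bleeding, so we may lose the worst brains. We lose four to six rats in every group, however. With a rough 40% spread between animals, removing the two worst bleeders from twelve lowers the mean by about 10%, whereas we need 25%. Selection probably trims the tPA effect, but is unlikely to create protection at two doses. We should still report deaths by group and inspect those brains.

The peptide might also inhibit tPA. The scrambled control argues against a generic peptide effect, though not a sequence-specific one. That would alter the mechanism, but the reduction would remain.

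We can say that, among 24 h survivors, 5 and 10 mg/kg roughly halved the excess bleeding associated with tPA, from twice to about 1.5 times the saline value. This does not yet establish HMGB1 dependence or preserved clot lysis, since our reperfusion is mechanical.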